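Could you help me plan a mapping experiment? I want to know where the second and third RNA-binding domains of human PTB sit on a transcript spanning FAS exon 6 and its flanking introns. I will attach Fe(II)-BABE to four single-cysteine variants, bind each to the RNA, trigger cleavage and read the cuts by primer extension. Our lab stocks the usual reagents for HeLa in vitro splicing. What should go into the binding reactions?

Set up each variant both with purified components and with 9% HeLa nuclear extract, 1 mM ATP and 20 mM creatine phosphate. Using buffer alone could cost you the clearer map. PTB makes discrete, specific FAS cuts in dilute extract, in a similar pattern and reportedly with better signal over background. That advantage rests on a passing observation, so measure it yourself.

Use 0.1 µM RNA and 0.9 µM conjugate throughout, and give each condition its own mock-conjugated, cysteine-free control. Incubate for 30–45 minutes at 30°C and chill for 5–10 minutes. Add fresh ascorbic acid to 5 mM and H₂O₂ to 0.025%, cleave for 10 minutes on ice, then stop and recover the RNA.

Normalize lanes to invariant bands and divide each band by its matching control. Call ratios of at least 2 strong and 1.2–2 weak, and repeat the weak ones. Confirm that the variants remain active and that mutating the domain or its site reduces cleavage.

Adopt extract if its cuts reproducibly stand out better. If the maps are equally clear, keep purified components.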